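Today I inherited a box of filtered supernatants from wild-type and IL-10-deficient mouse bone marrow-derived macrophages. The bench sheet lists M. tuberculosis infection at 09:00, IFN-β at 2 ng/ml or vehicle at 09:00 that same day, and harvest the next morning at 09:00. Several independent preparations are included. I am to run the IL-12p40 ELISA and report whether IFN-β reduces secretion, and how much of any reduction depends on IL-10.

My starting expectation is that IFN-β raises IL-10, which holds down p40. Is there any reason to distrust that here? It fails when macrophages have had IFN-β for 8–12 h before infection, because p40 and TNF-α can then climb despite the extra IL-10. The sheet shows that cytokine and bacteria went in together. These cells had no pretreatment, so the ordinary expectation holds.

I will run the ELISA and divide the IFN-β value by the infected vehicle value within each genotype and preparation. One minus that ratio gives the fraction suppressed. Fractions are the right scale because IL-10-deficient cells start from a higher p40 baseline, which would distort a comparison of absolute drops.

I expect the wild-type cells to lose something like two thirds of their p40 and the deficient cells to lose a much smaller share. If that pattern holds across preparations, I will report suppression that is largely dependent on IL-10. The samples in this box are all I need, so I can coat the plates this afternoon.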